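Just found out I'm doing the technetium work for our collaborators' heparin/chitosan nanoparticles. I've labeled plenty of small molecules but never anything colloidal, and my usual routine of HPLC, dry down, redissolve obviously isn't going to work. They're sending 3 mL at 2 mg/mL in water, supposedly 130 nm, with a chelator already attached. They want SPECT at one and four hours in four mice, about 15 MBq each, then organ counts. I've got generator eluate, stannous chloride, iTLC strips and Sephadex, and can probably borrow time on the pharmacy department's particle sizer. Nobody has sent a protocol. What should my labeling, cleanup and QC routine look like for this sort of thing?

Label, desalt and keep them in suspension. First ask which chelator it is: DTPA labels directly, HYNIC needs a coligand, and MAG3 usually needs heat. Assuming DTPA:

1. Rehearse cold, sizing after each step. Saline eluate, phosphate, neutral pH and desalting itself can aggregate these particles.
2. Incubate 0.5 mL particles with 10 to 20 µg fresh stannous chloride and 200 MBq concentrated eluate for 20 minutes at room temperature, pH 5.5.
3. Desalt on G-25 in 5% glucose. Filter through 0.22 µm PVDF to remove aggregates, provided the rehearsal shows good recovery. Particles approaching 200 nm may not pass.
4. Run acetone iTLC, aiming below 5% free pertechnetate. Technetium colloid stays at the origin with the particles, so put a particle-free blank through the column and reduce the tin if activity elutes early.
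5. Check final size (one population, PDI below 0.3) and four-hour serum stability.
6. Inject 15 MBq in 100 to 150 µL, based on activity measured after any filtration, saving a counting standard.

Hot lungs suggest aggregates; thyroid and stomach suggest pertechnetate.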